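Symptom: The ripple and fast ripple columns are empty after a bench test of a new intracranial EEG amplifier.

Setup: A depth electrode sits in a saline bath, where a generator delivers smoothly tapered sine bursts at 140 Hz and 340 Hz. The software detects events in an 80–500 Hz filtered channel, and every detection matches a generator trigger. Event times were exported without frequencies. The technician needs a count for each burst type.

The standard fix is to label events by their filtered spectral peaks, which goes wrong when bursts slower than 80 Hz leak through and pass for ripples. Brain recordings therefore need a wider search on unfiltered data. In this bath, every detection is a generated burst at 140 or 340 Hz, so there are no slower events to mislabel.

Apply the standard fix. Find each filtered event's spectral maximum within 80–500 Hz, enter those below 250 Hz as ripples and the remainder as fast ripples, and export again.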